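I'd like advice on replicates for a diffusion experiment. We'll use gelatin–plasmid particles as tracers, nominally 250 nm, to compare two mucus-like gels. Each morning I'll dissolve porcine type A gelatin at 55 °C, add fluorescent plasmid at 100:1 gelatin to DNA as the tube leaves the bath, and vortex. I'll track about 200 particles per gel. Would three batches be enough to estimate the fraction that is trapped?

Before counting batches, look at how the tracers are made: they form while one ingredient is still hot from being dissolved. A polymer's conformation during assembly can set the size of the product, and an error introduced that way recurs in every replicate, so averaging won't remove it.

Gelatin mixed with plasmid at 55 °C gives particles about twice your nominal diameter, with a very wide spread. The suggested reason, still unconfirmed, is that tight packing needs helices that melt near 40 °C. Oversized tracers are more easily caught in a mesh, so you would probably overestimate how strongly your gels retain 250 nm objects.

Keep the hot dissolution, but let the gelatin come down to 37 °C before the plasmid goes in. Hold 10 mg/mL gelatin and 100 µg/mL DNA at that temperature in purified water, combine equal volumes, and vortex flat out for one minute. Expect around 200–250 nm and a narrower distribution, and verify this with your labelled DNA. Then use three batches as a pilot, splitting each between both gels, and calculate the final number from the variation among those batches mixed at 37 °C.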